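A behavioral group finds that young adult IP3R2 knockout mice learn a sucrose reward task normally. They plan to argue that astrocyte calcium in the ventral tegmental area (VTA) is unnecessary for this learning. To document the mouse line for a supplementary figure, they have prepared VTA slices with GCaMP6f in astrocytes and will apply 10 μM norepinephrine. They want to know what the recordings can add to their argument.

**1. Would flat knockout traces validate the line?**

They would not do so alone. Although 10 μM can activate almost all wild-type VTA somata, findings conflict between labs for reasons nobody has established, and a preparation may appear unresponsive even at 40 μM. The group must first see responses in its own wild types, turning to hippocampal astrocytes as a positive control if none appear.

**2. How should the genotypes be compared?**

They should compute ΔF/F0 = (F − F0)/F0, taking F0 before the drug, and compare maximum, area and shape during the minute after onset. Roughly nine in ten knockout somata may still respond, so counts reveal little. The difference to look for is a sustained rise about one third the height of the large wild-type oscillations. Support for that pattern is limited, so they need to check it in their colony.

**3. Does normal learning exclude a role for these astrocytes?**

It does not, because any remaining calcium signal might be sufficient. Astrocyte-specific receptor knockdown would test their role more directly.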